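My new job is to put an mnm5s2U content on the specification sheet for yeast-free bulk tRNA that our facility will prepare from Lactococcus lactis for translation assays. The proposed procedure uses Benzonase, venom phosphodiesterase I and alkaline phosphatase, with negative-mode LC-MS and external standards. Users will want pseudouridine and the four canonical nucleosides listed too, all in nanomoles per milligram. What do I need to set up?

I can calibrate pseudouridine and the canonical nucleosides normally. The mnm5s2U entry takes more thought, since a standard curve sees only what ends up free. When the tRNA comes from E. coli, this cocktail leaves a few percent in a resistant dinucleotide and an undetermined amount in a product 154 Da above the nucleoside. I should check whether our Lactococcus preparation does likewise.

My first injection will be a full scan, and I will look across every retention time for 302.082, 608.107 and 456.1, allowing ±0.2 on the last. I will accept the extra peaks only with matching isotope patterns, fragments of the modified base and a clean enzyme-only blank.

Adding a few percent to the answer is tempting, but that would leave the +154 share uncounted. Spiking in free nucleoside would not help either, because a spike never has to be cut out of RNA.

I will keep all three ions in the routine method. The sheet will say "at least" before the mnm5s2U value until I have shown that the extras are negligible or have accounted for them.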